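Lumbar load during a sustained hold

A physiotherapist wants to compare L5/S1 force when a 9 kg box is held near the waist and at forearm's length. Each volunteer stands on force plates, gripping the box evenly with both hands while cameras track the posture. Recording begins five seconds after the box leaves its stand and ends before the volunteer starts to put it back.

The standard calculation assigns each hand F = −(m/2)(a − g), from box mass, acceleration and gravity, and fails when a surface shares the weight. In a lift's first and last quarters, it can exaggerate spinal peaks by up to about 25% and displace them towards pickup or placement.

Here, however, the stand bears nothing during recording. Apply about 44 N downward per hand and run inverse dynamics normally. Published experience varies, so confirm that the maximum vertical pelvis residual, which averages can obscure, is below 5% of peak net external force.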